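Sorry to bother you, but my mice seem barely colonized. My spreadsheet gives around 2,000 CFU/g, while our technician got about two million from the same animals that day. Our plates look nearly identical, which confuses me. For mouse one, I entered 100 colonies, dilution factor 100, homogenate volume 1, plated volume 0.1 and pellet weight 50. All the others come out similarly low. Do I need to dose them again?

Don't redose. A 1,000-fold gap with matching plates almost certainly means the pellet weight went in as milligrams where the formula expects grams.

- Your 100 colonies × 100 dilution × 1 mL ÷ 0.1 mL gives 100,000 CFU in the pellet.
- Dividing by 50 gives your 2,000, which is CFU per milligram.
- Dividing by 0.050 g gives two million CFU/g, matching your technician.

Label the weight column "mg", divide it by 1,000 within the formula, and fill that down for every mouse, so you can keep typing weights as you do now. If any still disagree, compare those rows with the technician's, and check any earlier runs that used this sheet. Your plating looks fine.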